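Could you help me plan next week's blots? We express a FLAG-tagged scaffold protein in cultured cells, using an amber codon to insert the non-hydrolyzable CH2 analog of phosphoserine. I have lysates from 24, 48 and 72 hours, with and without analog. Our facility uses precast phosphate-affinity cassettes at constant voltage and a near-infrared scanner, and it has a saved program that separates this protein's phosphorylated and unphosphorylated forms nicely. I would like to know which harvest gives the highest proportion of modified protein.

Your Phos-tag cassettes are worth using, but plan to stop earlier than the saved program does. The phosphonate's higher second pKa suggests weak binding and a small shift. In practice, the analog form can trail far behind even the phosphoserine form, and a run long enough to split phosphoserine from serine can spread it into a haze. Your scanner would subtract much of that as background, making incorporation look poor.

1. Make serine, phosphoserine and analog versions of the scaffold in E. coli as standards.
2. Try several shorter runs with them. An 8% Phos-tag gel at 25 mA for about 100–120 minutes is a reference point, although those times will not carry over directly to constant voltage. Evidence for the large shift is narrow, so let the standards establish the spacing in your cassettes.
3. Save the shortest program that leaves the analog band tight and well separated. If it smears, cut the time first. Serine and phosphoserine can stay together.
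4. Load each harvest, with and without analog, beside the standards. Add wild-type scaffold from the same cells if it has native phosphorylation sites.
5. Transfer and scan the entire resolving gel. Look high for a band that aligns with the analog standard and is absent from unsupplemented cultures.
6. Using unsaturated signals, calculate upper / (upper + lower) for each harvest. Expect some lower band throughout, and titrate the analog at your best time point.
7. Run the lysates on ordinary SDS-PAGE, where the pair should merge. Do not rank harvests by full-length yield, which can be similar without analog.
8. Submit the best sample for tandem mass spectrometry, searching the site for analog, phosphoserine, serine and glutamine.

Keep the facility's program for a second gel if you also need to tell serine from phosphoserine.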